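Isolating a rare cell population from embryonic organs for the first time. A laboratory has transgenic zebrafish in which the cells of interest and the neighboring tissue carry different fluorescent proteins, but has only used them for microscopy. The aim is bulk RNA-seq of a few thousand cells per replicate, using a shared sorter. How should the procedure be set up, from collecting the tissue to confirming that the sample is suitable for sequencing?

Start with a pilot sort to measure cells recovered per embryo, then scale up for at least three, preferably four, independent clutches.

Dissect organs into cold L-15 with 1% BSA using coated tips. Digest in collagenase plus 0.25% trypsin at about 30°C for 15 to 30 minutes, pipetting every five until dispersed. Quench with serum, spin at 300 g for five minutes, filter at 40 µm and add DAPI.

Bring nontransgenic and single-reporter controls to set gates. Using a 100 µm nozzle, sort live singlets carrying only your target color directly into lysis buffer, then freeze. Sort a few extra into medium to check purity.

Before making low-input libraries, look for a RIN above about 7 on a Bioanalyzer Pico chip, and confirm target marker enrichment and neighboring tissue depletion by qPCR.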